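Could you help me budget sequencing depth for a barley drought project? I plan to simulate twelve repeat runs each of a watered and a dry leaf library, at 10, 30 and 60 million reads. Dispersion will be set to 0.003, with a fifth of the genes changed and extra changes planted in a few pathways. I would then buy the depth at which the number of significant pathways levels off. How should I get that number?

Get it from unweighted preranked gene set enrichment analysis (GSEA). With simulated dispersions of 0.01 or less, standard sample-permuting GSEA flags many pathways that have no excess of changed genes, even with twelve runs per group, so you would be budgeting for false hits.

At each depth, order the genes by signed change, choose the "classic" statistic and permute genes. Confirm key pathways with camera, which accounts for correlation between genes. Since the preranked test's sensitivity here is an open question, tally planted pathways separately, and compare depths by how many of those you recover.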